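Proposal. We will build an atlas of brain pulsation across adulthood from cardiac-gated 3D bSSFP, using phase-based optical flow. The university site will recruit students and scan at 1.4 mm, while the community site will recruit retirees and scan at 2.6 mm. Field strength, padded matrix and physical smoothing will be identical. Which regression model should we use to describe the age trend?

Review. Sampling scale changes along with the variable of interest, and the outcome is inferred from image brightness. Such estimators need not report less motion when detail is blurred, since signal changes in voxels of mixed composition may register as displacement.

The retirees get the larger voxels, which blend more tissue with fluid. Their amplitudes could be overstated, creating a rise with age or concealing a decline. No regression can reliably separate the two effects in this design.

Voxels above roughly 1.8 mm can inflate these estimates even with the matching you propose. Partial volume is the suspected cause, and no correction factor exists. Please acquire at 1.4 mm at both sites. If that is impossible, scan the same volunteers at both resolutions, with repeats, and fit a pooled age trend only if the differences fall within scan-rescan variability.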